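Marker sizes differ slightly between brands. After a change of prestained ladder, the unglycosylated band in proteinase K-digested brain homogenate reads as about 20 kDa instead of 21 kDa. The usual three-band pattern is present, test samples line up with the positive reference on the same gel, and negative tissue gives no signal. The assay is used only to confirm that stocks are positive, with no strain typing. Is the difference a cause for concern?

No, this is not a cause for concern. Prestained markers give only approximate sizes because the attached dyes alter migration, and a 1 kDa difference between brands is routine. Your samples show the three-band pattern and match the positive reference, and the negative tissue is blank, so the stocks can be called positive.

To keep the records straight:

1. Note the new ladder's brand and lot, and use the manufacturer's size chart for your gel and buffer system.
2. If your protocol specifies 21 kDa, reword it to require a three-band pattern matching the positive reference on the same gel.

There is no need to repeat any blots.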